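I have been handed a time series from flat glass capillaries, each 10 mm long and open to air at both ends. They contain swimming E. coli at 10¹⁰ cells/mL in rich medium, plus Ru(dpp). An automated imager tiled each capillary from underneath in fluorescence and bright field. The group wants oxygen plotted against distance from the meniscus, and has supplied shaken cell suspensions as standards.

First I need to know how far air can reach. Taking diffusivity D = 2×10⁻⁵ cm²/s, saturation c_sat = 1.5×10¹⁷ molecules/mL and uptake k = 3×10⁵ molecules per cell per second, our density n gives √(D·c_sat/(k·n)) of roughly 300 µm. Most of each capillary should therefore go anoxic.

Cells in that stretch will stop swimming and carpet the floor, right between the lens and the dye. The light they scatter away will look like quenching by oxygen. Shaken standards have no carpet, so I cannot trust them to cancel it.

I will find both ends of the dense stretch from bright field at every time point, check immotility at high power, and report everything between them as inferred anoxic. Only the two swimming zones get converted. There I will subtract background, divide by the air-saturated signal to get F, and apply c/c_sat = (F₀/F − 1)/(F₀ − 1), with F₀ from the anoxic standard, provided the calibration is linear.

Each profile should reach about zero where swimming ends. I will not pin the meniscus to saturation, since transfer there may be slow.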